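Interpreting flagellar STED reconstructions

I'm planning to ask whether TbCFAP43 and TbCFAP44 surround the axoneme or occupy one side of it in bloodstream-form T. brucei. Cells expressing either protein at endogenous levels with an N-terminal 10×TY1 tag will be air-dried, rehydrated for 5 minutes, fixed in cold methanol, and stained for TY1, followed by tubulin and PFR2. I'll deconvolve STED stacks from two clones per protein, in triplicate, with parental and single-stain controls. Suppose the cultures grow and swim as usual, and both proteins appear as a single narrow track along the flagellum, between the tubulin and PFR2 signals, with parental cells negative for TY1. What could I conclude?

The axoneme is roughly 200 nm across, while STED typically resolves about 50 nm laterally. A protein surrounding it should therefore give a broad band or paired edges centred on the axonemal tubulin. One narrow track displaced towards PFR2 is distinguishable from that.

Tagged cells differ from parental cells in carrying a modified protein, so the negative control establishes staining specificity without testing whether the tag alters localisation. Normal growth and swimming are reassuring, since bloodstream forms are very sensitive to flagellar defects, although an untagged allele could supply the function. The pattern itself is stronger evidence. Impaired transport or docking would usually give cytoplasmic signal, accumulation at the base, or weak and patchy flagellar staining. To mislead here, the tag would have to redirect two different proteins, at endogenous levels, to the same sharply defined false position along the flagellum. That is unlikely.

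The comparison also assumes that preparation and imaging affect all three labels alike. Drying and methanol can flatten the flagellum or alter antibody access, and the channels may be slightly misregistered. These errors need not cancel in distance measurements. However, a channel offset has a fixed direction in the image and would not follow the paraflagellar rod around bends and across differently oriented cells. Flattening would leave a surrounding protein spread across the tubulin signal, while restricted access would hardly favour the crowded rod-facing surface over all the exposed ones.

The supported conclusion is that TbCFAP43 and TbCFAP44 occupy one side of the axoneme, facing the paraflagellar rod, along the flagellum. This is consistent with a position near doublets 4 to 7, where the rod attaches, although the images would not identify an individual doublet or show that either protein physically links the two structures.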